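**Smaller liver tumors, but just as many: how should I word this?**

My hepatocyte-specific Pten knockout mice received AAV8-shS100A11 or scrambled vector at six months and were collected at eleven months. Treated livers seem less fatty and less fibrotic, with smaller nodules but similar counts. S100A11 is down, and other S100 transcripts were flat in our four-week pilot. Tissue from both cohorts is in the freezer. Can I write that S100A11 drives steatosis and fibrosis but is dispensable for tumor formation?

**Accepted answer**

Not yet, because you may have lowered two proteins. Keeping S100A11 suppressed in liver can partly deplete S100A10 even when its mRNA looks normal. A short hepatocyte transfection can miss this too.

Less S100A10 means less fibrosis but more tumors in fatty liver. It could thus account for some of your fibrosis improvement while cancelling a real reduction in nodule counts. That masking is still a hypothesis, and labs have mixed results with S100A10, so check it in your animals.

1. Most importantly, run S100A10 and S100A11 westerns on treated and scrambled-vector livers, with antibodies that distinguish the two. Use seven or eight mice per group if available, and run RT-qPCR on those same samples.
2. Normalize to loading or reference genes, then divide by the scrambled mean. Lower S100A10 protein with normal mRNA points to post-transcriptional loss. A fall in both suggests hairpin cross-targeting or altered transcription.
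3. Examine both cohorts, since strong knockdown can fade to about half within a few months. Keep the pilot even if its fat was unchanged, as that benefit can take months.
4. If S100A10 is reduced, add mice with S100A10 knockdown alone, ideally to the same depth. Whether its loss improves or worsens steatosis is disputed, and this group tells you which applies in your model. The effects need not be additive, so avoid subtracting one from the other.
5. Test attribution by returning S100A10 to control levels during S100A11 knockdown, and try an independent shRNA.
6. Analyze nodule number and volume separately.

Until S100A10 is shown to be preserved or is restored, describe effects of "the knockdown treatment." If it fell, say that this could inflate or mask the fat benefit, contribute to reduced fibrosis and offset tumor protection. Report the steatosis response of your S100A10-only group, and drop "dispensable."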